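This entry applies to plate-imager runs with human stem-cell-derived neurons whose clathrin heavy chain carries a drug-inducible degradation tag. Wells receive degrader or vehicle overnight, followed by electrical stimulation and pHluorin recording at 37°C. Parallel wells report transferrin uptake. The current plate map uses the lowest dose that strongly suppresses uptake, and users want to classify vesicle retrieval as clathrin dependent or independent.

1. Extend dosing to at least 90% clathrin loss, spacing doses closely beyond 70%. In mouse neurons, retrieval tolerates a quarter remaining but collapses near an eighth, even when warm.
2. Measure background-subtracted clathrin staining relative to vehicle wells. Transferrin uptake fails too early to certify a sufficient dose.
3. Graph uptake and normalized initial fluorescence decay against that fraction, because each has its own threshold. Unchanged retrieval establishes only tolerance of the loss reached.
4. Confirm where the drop occurs in your line, since cells may differ and published findings are mixed.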